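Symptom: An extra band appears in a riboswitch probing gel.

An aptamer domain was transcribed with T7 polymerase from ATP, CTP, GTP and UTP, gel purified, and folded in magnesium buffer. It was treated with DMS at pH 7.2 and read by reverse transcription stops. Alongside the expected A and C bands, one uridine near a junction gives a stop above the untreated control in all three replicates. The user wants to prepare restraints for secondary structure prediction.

Diagnosis: Start with where the RNA came from. In RNA made by cells, a repeatable DMS stop at U may mark pseudouridine, and it deserves mapping with the carbodiimide CMCT before anyone credits it to folding. That association has limited support and varies among laboratories, so anyone with cellular material should verify it that way.

This aptamer was made by purified polymerase from the four ordinary nucleotides. It has no source of pseudouridine, so CMCT mapping would add nothing. The standard analysis applies.

Action:

1. Confirm the band's position against a sequencing ladder. Reverse transcriptase halts one nucleotide before the methylated base, so a counting error can assign a neighboring A or C signal to U.
2. Check that plenty of full-length product remains. Heavy modification distorts the profile, and calls for repeating with less DMS.
3. Quantify the bands, correct for loading, and subtract the untreated lane. Leave positions with strong background stops unassigned.
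4. Normalize the A and C values and average the replicates.
5. Supply those values to the folding program, with every G and U entered as missing. Do not enter zeros, which the program may take as evidence of protection.
6. Compare the prediction with the gel. Strongly reactive A and C bases should lie mostly in loops, bulges, junctions or helix ends.
7. Show the U band separately in the reported profile.

Interpretation: If the assignment holds, this is an ordinary uridine whose surroundings may favor reaction. A single band cannot specify a tertiary contact, so describe it modestly. If the position matters to your question, probe again without magnesium to see whether the signal depends on folding conditions. The secondary structure prediction can go ahead in the meantime.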